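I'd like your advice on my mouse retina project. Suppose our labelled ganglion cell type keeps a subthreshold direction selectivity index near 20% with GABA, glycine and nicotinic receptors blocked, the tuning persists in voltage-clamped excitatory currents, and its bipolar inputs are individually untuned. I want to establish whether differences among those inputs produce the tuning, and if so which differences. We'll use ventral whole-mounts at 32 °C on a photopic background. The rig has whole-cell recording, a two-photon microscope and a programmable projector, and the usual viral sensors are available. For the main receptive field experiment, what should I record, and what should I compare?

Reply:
Untuned inputs can sum to a tuned current if their responses coincide for one direction and spread out for the other. The obvious candidate is slow, sustained input where preferred motion enters and fast, transient input where it leaves. But latency is only one way to get that timing. Differences in centre size or surround strength also change when a terminal responds to a moving edge, and your blockers need not abolish surrounds generated by horizontal cells. Measuring flash kinetics alone could therefore miss the cause.

Somatic recording won't separate these possibilities, because it pools overlapping inputs after dendritic filtering. Bipolar calcium signals would resolve terminals, but wouldn't tell you which contact your cell or exactly when they release. I would express a fast iGluSnFR sparsely in the labelled type and image its dendrites under the same blockade, scanning small fields at 100 Hz or better. Map each site's full space-time receptive field with bar noise at several orientations, wide enough to include the surround, then record moving bars and the same cell's excitatory current.

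Compare latency, decay, centre width, surround and amplitude against receptive field position along that cell's preferred axis. Then sum the fitted inputs to predict responses to motion, and equalise or shuffle one property at a time while keeping positions fixed. The differences that matter are those whose removal destroys the predicted tuning. Score peak current across speeds, since linear summation changes the waveform without changing total charge. Imperfect clamp could still let dendrites contribute, but tuning in the summed glutamate signal would show that the inputs suffice.

Your preparation needs one precaution. Ventral cones mainly express S-opsin, so an ordinary projector may drive them weakly while your background suppresses rods, distorting the very kinetics and surrounds you are comparing. Use calibrated near-UV stimulation for both mapping and motion.

I'm fairly confident this experiment will show whether input differences account for the tuning, with a timing gradient my leading guess.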